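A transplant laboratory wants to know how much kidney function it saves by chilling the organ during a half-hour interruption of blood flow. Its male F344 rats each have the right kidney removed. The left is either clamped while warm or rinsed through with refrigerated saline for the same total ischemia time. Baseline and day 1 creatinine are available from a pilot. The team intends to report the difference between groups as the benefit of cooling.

Start from what each kidney experiences. The clamped kidney keeps its buffered blood and suffers mild injury, largely healed by day 5. The rinsed kidney also undergoes vessel surgery and fills with unbuffered sodium chloride just as its sodium pumps fail, plausibly promoting swelling. Thus, roughly:

Observed difference = cooling effect + fluid effect + their interaction + surgical effect.

Because the warm injury is small, cooling has little to save, and the other terms can dominate. Expect saline to produce worse, longer-lasting damage.

Each term needs a comparison. To isolate surgery, compare clamping with incision and repair without flushing. To separate fluid from temperature, test saline and histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 and 15 °C. Saline should be similarly harmful at both, while HTK should injure less, especially at 4 °C, making that the preferred flush.

Add shams and keep ischemia times equal. Since recovery speed differs, follow creatinine, urea and necrosis on days 1, 3 and 5. Support is limited and laboratories disagree, so verify these expectations with two-sided tests.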